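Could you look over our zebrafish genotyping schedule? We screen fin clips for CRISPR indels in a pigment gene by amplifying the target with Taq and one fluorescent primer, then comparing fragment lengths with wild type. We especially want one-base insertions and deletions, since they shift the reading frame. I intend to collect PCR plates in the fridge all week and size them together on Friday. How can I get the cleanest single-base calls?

Most people would first add more Taq, lengthen the final extension and tail the reverse primer to complete A-addition. All three can overshoot. Taq can attach a second untemplated base to the normal tailed product, N, even in your fridge. Wild type then resembles an insertion carrier, and a fully converted one-base deletion looks wild type.

1. Above all, stop each plate when it finishes cycling. Put it at −20°C, or mix in three volumes of formamide, or bring it to about 3 mM EDTA to bind the magnesium.
2. Size a wild-type aliquot immediately to establish N.
3. Use just enough enzyme and extension time to eliminate N−1.
4. Keep untreated and stopped wild-type aliquots until Friday. Compare their converted fractions, H(N+1)/[H(N) + H(N+1)], where H is peak height. Growth only in the untreated tube implicates Taq.
5. Reamplify candidates from any plates already refrigerated, since denaturing will not remove the base.

The evidence comes from limited STR work, so step 4 tells you whether your primers and mix are susceptible.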